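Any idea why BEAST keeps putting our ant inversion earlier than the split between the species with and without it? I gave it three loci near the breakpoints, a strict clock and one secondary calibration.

Most likely the date is real but reflects haplotype divergence, which predates speciation, especially near breakpoints where recombination is suppressed.

- Ancestral polymorphism comes first. Run 20 to 50 collinear loci with the same settings. If they are equally old, your gap is ordinary coalescence, so estimate the split with StarBEAST3 or BPP.
- Calibration mismatch matters if your split date is published, since rescaling cannot reorder nodes within one tree. Compare both ages in one analysis.
- Paralogs or misalignment are common near breakpoints. Check read depth and drop each locus in turn.
- Rate variation is worth testing with a relaxed clock.

If the breakpoint loci remain clearly older, the inversion may predate the split or have introgressed. Add related species and compare absolute divergence along the chromosome.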